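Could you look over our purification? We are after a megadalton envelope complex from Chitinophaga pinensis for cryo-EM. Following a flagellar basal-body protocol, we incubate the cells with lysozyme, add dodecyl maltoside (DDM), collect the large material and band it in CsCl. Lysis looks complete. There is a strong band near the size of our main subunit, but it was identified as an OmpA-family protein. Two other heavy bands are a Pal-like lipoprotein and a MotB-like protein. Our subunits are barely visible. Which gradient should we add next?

All three of your contaminants carry a peptidoglycan-binding domain. Proteins that small should not sediment with your complex unless something gathers them into larger particles, and incompletely digested wall is the likely link. Cells can lyse thoroughly while such fragments persist. Before adding a gradient, move the lysozyme treatment to the high-speed pellet, where the enzyme has better access.

Begin with washed cells and give them 45 minutes on ice in 50 mM Tris pH 7.5, 150 mM NaCl, 0.5 M sucrose, 5 mM MgCl₂, 1% DDM, nuclease and protease inhibitors. Clarify for 25 minutes at 10,000 × g and 4 °C. Ultracentrifuge the supernatant for 40 minutes at about 140,000 × g and 12 °C.

Now make the change that matters most. **Disperse the pellet in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme. Hold it at 37 °C for 15 minutes, then repeat the ultracentrifugation.** The untethered proteins should stay in solution. Use a longer, cooler incubation if your subunits degrade.

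Suspend the new pellet in 10 mM Tris, 500 mM NaCl, 1% DDM and 5 mM EDTA. Bring it to 30% (w/v) CsCl and spin for 17 hours at about 215,000 × g in a small swinging-bucket rotor. Dilute the fractions with buffer containing 500 mM NaCl and 0.5% DDM, then pellet and resuspend each to wash out the CsCl.

Screen by SDS-PAGE and negative stain, and keep identifying bands by mass spectrometry, since size has already misled you. Check that a subunit knockout lacks the particles if you can. Before modelling, compare DDM with 0.3% lauryldimethylamine oxide, because paired rings may be stacked artificially. Loosely attached inner-membrane partners may also be missing.

This advice has narrow support, and timing has not been isolated as the cause, so divide one harvest and run both orders.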